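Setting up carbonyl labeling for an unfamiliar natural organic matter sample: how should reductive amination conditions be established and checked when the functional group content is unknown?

Run a dose series on a fixed amount of sample and look for a maximum, because too much reagent can lower labeling. With carbonyl content unknown, dose against total oxygen (mmol O = sample mg × oxygen mass fraction / 16). Start with 10 equivalents of ammonium acetate, adding 2 of sodium cyanoborohydride after 30 minutes. For 2 mg of desalted material at 40% oxygen, that is about 39 mg and 6 mg in 1 mL of dry methanol, under inert gas at room temperature.

The optimum may vary by material, so compare one-fifth, normal and fivefold doses at one, three and seven days, with duplicates of the central condition. Choose the dose where N/C and nitrogen-containing MS signal both peak. For more conversion, react longer, at some cost in carbon recovery. Centrifuge to check solubility, since more salt can precipitate the sample. Scale up with all concentrations unchanged.

Include untreated material, a reagent blank, controls omitting each reagent, and a sample spiked with a known ketone. Poor conversion of the spike points to the conditions or matrix, while good conversion with little sample labeling suggests few accessible carbonyls. Clean everything up identically and track carbon recovery, acidifying in a hood because HCN is released.

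Optimize with unlabeled salt by following N/C, subtracting the no-reductant control to allow for retained ammonium and nonreductive incorporation. Then confirm with 15N, looking for +2.0287 Da per carbonyl by high-resolution MS.

Even the best dose leaves carbonyls unreacted, so treat the result as a lower bound, and peak intensities aren't molar yields. For an independent estimate, use oximation followed by nitrogen analysis.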